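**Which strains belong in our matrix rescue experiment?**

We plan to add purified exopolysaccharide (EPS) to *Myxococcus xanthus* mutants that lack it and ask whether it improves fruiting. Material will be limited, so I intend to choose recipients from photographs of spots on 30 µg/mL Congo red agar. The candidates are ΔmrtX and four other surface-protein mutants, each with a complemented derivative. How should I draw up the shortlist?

A spot grown on dye records both how well the cells grew and how much dye they bound. At your concentration, Congo red restricts ΔmrtX more than its parent, while calcofluor white and trypan blue indicate no EPS defect. Choosing the faintest spots could therefore spend your material on a strain that already makes EPS. Complementation won't protect you, as dye resistance returns with the gene. Whether your other four mutants are sensitive has to be checked.

Choose recipients this way.

1. Make three sets of 0.5% CTT plates with 0.5% agar. Add 50 µg/mL calcofluor white to one and 20 µg/mL trypan blue to another, leaving the third plain.
2. Adjust the candidates, complemented derivatives, parent and EPS-negative ΔpilA to 3 × 10^8 cells/mL. Spot 20 µL of each and allow five days at 33°C.
3. Verify that every strain grows comparably on plain and dyed plates. This matters most, because neither stain has an established advantage in tolerance or accuracy. If growth drops, first try less dye, though contrast may suffer.
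4. View calcofluor under ultraviolet light and trypan blue in ordinary light, comparing each candidate with the parent and ΔpilA. Normal staining means no detectable defect, rather than identical EPS amounts.

If you also want to use the Congo red photographs, test survival first. From replicate parent and mutant cultures, spot 10 µL of tenfold dilutions on CTT with 1.5% agar, with and without 30 µg/mL Congo red. After five days at 33°C, calculate colonies on dye divided by colonies without dye for each strain, and compare colony sizes. Inhibition of either strain beyond replicate scatter means you should rely on the other stains. If both are unaffected and grow normally on the staining plates too, the photographs are usable. The ratio neither explains sensitivity nor measures EPS.

Give your purified material to mutants that grow comparably, stain weakly and recover staining when complemented.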